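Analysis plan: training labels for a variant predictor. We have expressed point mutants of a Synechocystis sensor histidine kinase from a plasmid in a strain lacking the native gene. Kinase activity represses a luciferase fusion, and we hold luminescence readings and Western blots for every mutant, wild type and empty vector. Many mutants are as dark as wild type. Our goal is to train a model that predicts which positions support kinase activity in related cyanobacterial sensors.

Each reading arises at the end of a relay. The kinase phosphorylates itself and passes phosphate to a regulator. Once enough regulator is phosphorylated, repression is complete, so a badly weakened kinase can look like wild type. Labels based on light would teach the model that important positions are dispensable. Neither blots nor further replicates can correct this, so we will measure autophosphorylation directly.

1. We will confirm that the readings came from kinase-favoring conditions and that bright mutants contain receptor. All dark mutants start as unresolved.

2. We will purify variants, dark ones first, alongside wild type and a control with alanine replacing the phosphoaccepting histidine. If the sensor has its own receiver domain, every construct will also have that domain's accepting aspartate changed to alanine.

3. We will incubate equal amounts of protein with [γ-32P]ATP, run SDS-PAGE, and quantify label by autoradiography and protein by Coomassie staining. A wild-type time course will set sampling times in the linear range. Each assay will be run at least three times.

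4. Relative activity will be the mutant's slope of background-subtracted label per protein against time, divided by the wild-type slope. Our cutoff, provisionally an arbitrary 0.5, must lie outside the variation among wild-type preparations.

5. Variants below the cutoff will be labeled important, even if dark. Dark variants above it will be labeled unimportant under these conditions. Bright variants above it will await phosphotransfer, phosphatase and localization tests. Any confidence interval spanning the cutoff leaves the variant unresolved.

6. We will check weak variants for aggregation by size-exclusion chromatography. If a variant represses in cells but shows no labeling, we will investigate purification damage and assay sensitivity.

Only resolved variants will enter training. Dark mutants that we cannot assay will be recorded as sufficient for reporter control, with their kinase contribution undetermined.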